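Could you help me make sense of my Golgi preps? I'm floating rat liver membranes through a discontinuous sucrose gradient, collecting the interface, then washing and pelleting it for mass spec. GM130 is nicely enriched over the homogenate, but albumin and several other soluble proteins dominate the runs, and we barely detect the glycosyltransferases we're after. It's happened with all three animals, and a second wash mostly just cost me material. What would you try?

Try replacing your wash with a carbonate extraction. Liver Golgi is full of albumin and other secretory cargo, which ordinary washing can't reach.

Dilute and pellet the interface, then resuspend below 1 mg/ml in cold 0.1 M sodium carbonate, pH 11.5. After 30 minutes on ice, spin at 150,000 g for an hour. Rinse without resuspending and dissolve in SDS for SP3 or S-Trap digestion. The cisternae open and empty, while membrane-anchored glycosyltransferases pellet. Expect much less total protein.

Blot both fractions first for albumin and an integral marker such as mannosidase II, since GM130 is peripheral and may come off. If albumin persists, add a freeze and thaw in carbonate. If the transferases remain scarce, try Triton X-114 partitioning or high-pH peptide fractionation.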